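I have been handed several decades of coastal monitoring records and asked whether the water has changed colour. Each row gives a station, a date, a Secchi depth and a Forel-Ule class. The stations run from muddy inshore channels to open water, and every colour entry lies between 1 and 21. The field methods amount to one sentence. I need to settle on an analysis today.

Before fitting anything, I need to know whether the crews could record brown. The scale combines Forel (1-11) with Ule (12-21), and anyone carrying Forel alone would log brown water as 11 or less. Acquiring Ule later would mimic browning, with every value passing my range check.

I'll count readings of 12 or more each year where Secchi depth is about 2 m or less. If some years have almost none, though comparable water often reaches those classes later, I'll drop those years entirely, documented or not, and start where Ule classes appear consistently.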